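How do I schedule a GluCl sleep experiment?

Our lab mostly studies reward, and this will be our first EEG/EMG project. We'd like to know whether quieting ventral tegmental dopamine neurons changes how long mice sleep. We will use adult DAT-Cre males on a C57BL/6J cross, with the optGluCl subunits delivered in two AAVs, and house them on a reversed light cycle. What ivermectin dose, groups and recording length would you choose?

Ivermectin can alter sleep in a mouse that has no working GluCl. In males like yours, 10 mg/kg i.p. produces more wakefulness and less NREM and REM, and a simple vehicle comparison would count that as silencing.

Choose 5 mg/kg i.p. in propylene glycol. It changes sleep when both subunits are present, whereas 2.5 mg/kg does not detectably do so.

1. Prepare an α+β group and a β-only group. Screen the dose in β-only animals, recording from 24 hours beforehand.
2. Inject both groups with vehicle and later ivermectin, in matching volumes, at your room's lights-on.
3. Follow both for four days per injection. Controls show no detectable change over 48 hours, but the reduction in dark-phase waking spans days two to four.
4. Inspect the controls. A shift toward your phenotype could explain it, and a shift away could mask it. With no shift, confirm that their confidence intervals exclude your effect size.
5. Test the group × treatment interaction, and take the α+β drug-minus-vehicle difference minus the β-only difference as your silencing effect.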